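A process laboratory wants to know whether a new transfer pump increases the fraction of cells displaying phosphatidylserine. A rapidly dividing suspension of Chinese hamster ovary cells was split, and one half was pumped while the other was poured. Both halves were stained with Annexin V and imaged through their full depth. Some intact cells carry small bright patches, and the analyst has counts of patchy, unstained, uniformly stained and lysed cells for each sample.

The calculation follows from the ways a cell can acquire a patch. Let b be the fraction that would stain anyway, and let w be the chance that pumping gives a previously negative cell a patch. The positive fraction after pumping is p = b + (1 − b)w, so the increase is p − b, provided both samples share the same b.

In budding yeast, that condition can fail. Bud scars expose phosphatidylserine, making b large and dependent on the proportion of mothers. One then needs Calcofluor white to exclude patches on chitin rings while retaining those on chitin spots.

These are hamster cells, which have neither chitin walls nor bud scars. Both samples also come from one dividing culture, so the poured half supplies a suitable b, and ordinary counting is right.

For each sample, calculate 100 × (intact cells with at least one patch) / (all cells scored), listing uniformly stained and lysed cells separately. Subtract the poured value from the pumped value, and repeat with independent cultures to estimate uncertainty. Report the difference as percentage points of cells showing patchy phosphatidylserine exposure at staining.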